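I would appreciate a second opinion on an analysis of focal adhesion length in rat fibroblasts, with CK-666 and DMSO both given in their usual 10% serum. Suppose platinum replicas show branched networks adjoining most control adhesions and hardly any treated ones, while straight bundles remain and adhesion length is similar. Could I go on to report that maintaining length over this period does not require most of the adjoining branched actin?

Yes, you could. An unchanged structure is ambiguous when branched actin survives CK-666, as it can abundantly in mammalian cells cultured with 2–10% serum. Your replicas would answer that concern directly, with plentiful branches at control adhesions and very few after treatment. The straight bundles are no sign of failure, because the drug leaves unbranched filaments behind. With inhibition visible at the adhesions themselves, you have no need to starve the cells. Keep your medium, and present the fraction of adhesions touching branched actin beside the lengths for both groups.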